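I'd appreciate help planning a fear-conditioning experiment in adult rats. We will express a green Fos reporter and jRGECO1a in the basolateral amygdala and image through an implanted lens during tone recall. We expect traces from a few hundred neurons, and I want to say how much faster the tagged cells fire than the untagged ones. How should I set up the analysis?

Budget for electrophysiology, because "how much faster" requires knowing each group's signal per spike. In young mouse CA1 slices loaded with Cal-590 dextran, Fos-tagged cells show smaller ΔF/F peaks for identical spike counts. That isn't established for living rats or jRGECO1a, but check for it, since it could hide tagged-cell firing.

The most direct route is to record tone responses electrically from identified cells. To rely on imaging, patch and image tagged and untagged neighbours in several rats under your recall conditions. Evoke 1, 3, 5, 7 and 9 spikes with 4-ms pulses at 50 Hz. Compare peak and integral per spike, and spike recovery at your noise level.

Close agreement with narrow intervals supports shared settings for that setup and post-induction time. Otherwise, try this provisional correction: divide the tagged/untagged ratio of integrated ΔF/F per second by the tagged/untagged ratio of integral per spike. It presumes approximate linearity and a calibration that holds during recall. Propagate uncertainty across rats.

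If electrodes are out of reach, publish tone-evoked fluorescence and drop the firing claim.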